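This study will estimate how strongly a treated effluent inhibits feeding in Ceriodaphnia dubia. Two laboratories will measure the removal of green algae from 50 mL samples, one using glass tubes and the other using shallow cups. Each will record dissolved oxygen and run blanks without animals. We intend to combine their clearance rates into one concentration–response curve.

Equal volume will not justify pooling. Tall, narrow vessels reduce swimming speed and clearance in young Daphnia magna and Moina micrura despite matching oxygen and blanks. That finding does not cover Ceriodaphnia or containers this small, so one laboratory will first test tubes and cups simultaneously, with six grazed vessels and six blanks each, matching animals, food, light and mixing. We will accept both containers if the confidence interval excludes differences reaching a preset margin, and add replicates if it is inconclusive. If the difference matters, both laboratories will use identical cups, fills and mixing.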